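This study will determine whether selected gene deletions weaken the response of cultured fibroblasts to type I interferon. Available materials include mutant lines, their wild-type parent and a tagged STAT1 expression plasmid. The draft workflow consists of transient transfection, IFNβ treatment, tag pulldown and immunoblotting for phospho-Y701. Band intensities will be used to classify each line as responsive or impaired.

Primary readout. Classification will rest on endogenous STAT1 in untransfected cultures wherever it is measurable. Band intensity from the draft workflow is insufficient because transient overexpression can produce Y701 phosphorylation without type I interferon signaling. That signal copurifies with the tag, compresses induction and can make a substantially impaired line appear responsive.

Pilot and controls. Receptor-independent background will be treated as a possibility to test. It rests on limited, largely qualitative evidence, tagged STAT1 behaves as intended in some human lines, and the variation between laboratories remains unexplained. A pilot will compare wild-type and IFNAR1-knockout cells, with no presumption that knockout lanes will be blank. In both the pilot and the main experiment, every genotype will have untreated and treated samples under untransfected, empty-vector and tagged-STAT1 conditions.

Expression level. Where a tag is required, plasmid will be titrated toward endogenous abundance, with weak stable or inducible expression as alternatives. Because this correction is unvalidated, a condition will be accepted only if it yields minimal knockout signal and a distinct wild-type response.

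Quantification. Input lysates will be blotted within the linear detection range, and tagged and endogenous bands will be recorded separately. The endogenous band in transfected cultures will not serve as a negative reference, since it too may become phosphorylated. For each lane, R will equal phospho-Y701 divided by total STAT1. Fold induction will equal R(treated) divided by R(untreated). Both ratios will also be reported.

Background attribution. Basal signal elicited by control plasmid and absent from knockouts will be provisionally attributed to secreted interferon. Basal signal that scales with STAT1 dose and persists in knockouts will be provisionally attributed to overexpression. Wild-type cultures may contain both.

Decision rule. Mutants will be classified only when wild-type induction clearly exceeds one and knockout induction is close to one. A band in a treated lane will never suffice as evidence of an intact pathway.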